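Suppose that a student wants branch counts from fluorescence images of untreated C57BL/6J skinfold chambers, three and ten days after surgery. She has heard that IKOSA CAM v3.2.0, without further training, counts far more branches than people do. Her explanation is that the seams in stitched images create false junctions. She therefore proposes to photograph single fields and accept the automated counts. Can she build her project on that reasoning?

She cannot rely on it, because stitching is only one possible source. The excess itself is real. Expect up to about ten times the manual count, even with similar total length and an overlay that looks nearly right.

The likely reason is that the tool traces very thick vessels as meshes and sometimes marks a junction repeatedly. It also traces artifacts. Seams might provoke those errors, but so might fluorescence contrast, or its having learned from chick membrane and fundus photographs. In addition, people leave out capillaries that it may include, and they identify junctions differently, which could account for part of the gap. Notice that her single fields will still contain thick vessels.

So what should she do? First, she writes a rule saying which vessels count, with an explicit decision on capillaries. Next, she traces the vessels, skeletonizes the tracing and counts its junctions, allowing about twelve minutes an image. She does this herself for both days, because even people trained together give systematically different counts. The method is workable, though we cannot call it proven to be more accurate.

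Her idea can be tested alongside that work. She runs the tool on exactly the regions she has traced, using representative single fields from both days, and compares branches and length separately. Then she examines the overlays, widest vessels first, tallying junctions inside lumens, duplicates, artifacts and misses. Automated counts become reasonable if they stay close to hers on both days, even in the densest fields. Should false junctions dominate, the first thing to try is retraining on chamber images, followed by another check on fresh ones. She cannot simply apply a correction, because the ratio depends on the rater and the gap widens as counts rise.

She should therefore plan on hand counts, and use the tool for length once it matches her tracings.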